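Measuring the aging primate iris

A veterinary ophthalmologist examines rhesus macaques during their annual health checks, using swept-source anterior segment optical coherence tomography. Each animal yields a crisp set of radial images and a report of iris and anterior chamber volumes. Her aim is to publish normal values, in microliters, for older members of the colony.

Copying the reports would probably understate iris volume. Automatic outlines tend to lose the root, where pigment blocks light, and the pupil margin, where iris meets lens. In humans, expect a deficit near 3-3.5 µL (7-10%), against a chamber excess of only about 1%. Those amounts may not hold in macaques. She should therefore retrace a subset, extending the iris from ciliary body junction to pupil edge on every slice, and recompute the volumes. The mean paired difference supplies her own offset for the remaining animals, whose adjusted values are estimates.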